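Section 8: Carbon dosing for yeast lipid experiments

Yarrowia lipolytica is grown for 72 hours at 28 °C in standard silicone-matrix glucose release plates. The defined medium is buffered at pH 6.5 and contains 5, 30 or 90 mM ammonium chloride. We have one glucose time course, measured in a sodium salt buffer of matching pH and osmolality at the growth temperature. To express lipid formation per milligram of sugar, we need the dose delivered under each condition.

Do not assign the buffer curve to these cultures. The standard matrix delivers less measurable glucose as ammonium rises, levelling off at about half above roughly 20 mM. The buffer therefore overstates the dose about twofold at 30 and 90 mM, and by less at 5 mM. Ammonia may react with glucose inside the matrix, but whether yeast can use the products is unknown.

1. Fill your own plate type with each complete medium, without cells, and incubate at 28 °C. Including the actual ammonium concentration removes the largest error.

2. Assay three separate wells per time point across 72 hours, because wells vary by about 10%. Weigh to correct for evaporation.

3. Fit m = v × t + m0, where m is glucose mass, v is rate and t is time. Retain m0 to capture the initial burst. Exclude values above about 13 mg in ammonium media, where release saturates.

4. If conditions will vary, change one factor at a time around a reference medium to separate the effects. Lower osmolality, higher temperature and acidity all speed release. Expect roughly 2.5 times the rate at pH 4.5–5.

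5. Predict combinations with m = v_ref × Π(v_i / v_ref) × t + m0. Here v_ref is the reference rate, v_i is the rate with only factor i changed, and Π means multiplying the ratios.

6. Test combinations withheld from fitting, aiming for agreement within about 10%. Measure acidic, ammonium-free medium directly, because those factors may interact. This matters if the yeast exhausts its nitrogen and acidifies the well.

7. Check cultures for near-zero residual glucose and a low oxygen transfer plateau after the batch phase. Without glucose limitation, sugar delivered may exceed sugar consumed.

8. Refit when plates or media change. One high-release silicone is almost insensitive to ammonium, pH and osmolality, and the model does not transfer directly to complex media.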